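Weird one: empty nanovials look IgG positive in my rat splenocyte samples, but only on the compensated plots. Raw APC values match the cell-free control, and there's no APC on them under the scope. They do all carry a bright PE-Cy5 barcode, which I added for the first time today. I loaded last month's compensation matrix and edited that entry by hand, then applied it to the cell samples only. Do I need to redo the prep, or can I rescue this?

You can almost certainly rescue this without redoing the prep. Matching raw APC values and no APC under the scope point to a compensation artifact, most likely from the entry you edited. PE-Cy5 spills heavily into APC because the red laser excites Cy5 directly, so a bright barcode magnifies any error. Your FCS files should still contain the uncompensated measurements.

The quickest check is to apply the same matrix to your barcoded cell-free control and view it on identical axes. If it turns positive too, you have your answer. If compensation actually raises APC above its raw value, look for a wrong sign or a value entered in the wrong row or column. Also check percent versus fraction, since too small a coefficient leaves spillover behind.

I'd build a fresh matrix from single-color controls at today's detector settings. For PE-Cy5, use cell-free nanovials with the same barcode lot and no detection antibody, with unbarcoded nanovials as the negative, because tandem spillover varies with lot and age. The positive should be on scale and at least as bright as your samples. Capture beads with your APC antibody will do for APC, provided they bind it. When compensation is right, barcoded and unbarcoded blanks will have the same APC median.

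Apply that matrix to every sample and control, then set the IgG gate on barcoded cell-free nanovials that went through the full stain. Use a biexponential axis and expect a wider negative population, as compensation cannot remove spreading error.

If you can't run controls today, keep leftover nanovials cold and dark and run them soon at the same settings. Failing that, plot raw APC against raw PE-Cy5 and gate events above the cell-free control's trend. Should the spread hide weak secretors, use less barcode next time or switch to a dye with little APC spillover.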